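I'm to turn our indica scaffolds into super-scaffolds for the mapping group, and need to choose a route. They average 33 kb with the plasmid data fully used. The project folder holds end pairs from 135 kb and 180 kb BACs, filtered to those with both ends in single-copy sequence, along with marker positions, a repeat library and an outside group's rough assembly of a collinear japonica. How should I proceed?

Repeats causing false links would be anyone's first concern in rice, but the single-copy filter largely deals with that.

What bothers me more is that even my shortest remaining link is four pieces long. Perfectly correct links can leave order unresolved if they keep missing the piece next door. I could get two or more chains winding through the same stretch, each internally consistent and each padding itself with gaps where the others' pieces belong.

With these BACs landing every fourth to sixth scaffold, I'd be handing the mappers an oversized assembly whose blocks compete for the same positions. Having lots of ends won't protect me. Nor will I assume that a global solver could rescue it, since the scatter in insert size is comparable to a whole scaffold.

So I need a rung between plasmids and BACs, and the japonica assembly gives me one for free. Being rough doesn't disqualify it, because it was built separately and should seldom break exactly where ours does. I'll align the two, chain strong hits into unique anchors, and connect our scaffolds where they follow one another on a japonica scaffold. Every connection must have at least two pieces of evidence. I'll take order, orientation and estimated gaps, leaving every base indica. Then the 135 kb pairs go in, followed by the 180 kb pairs, and I'll check total span and marker order before passing it on.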